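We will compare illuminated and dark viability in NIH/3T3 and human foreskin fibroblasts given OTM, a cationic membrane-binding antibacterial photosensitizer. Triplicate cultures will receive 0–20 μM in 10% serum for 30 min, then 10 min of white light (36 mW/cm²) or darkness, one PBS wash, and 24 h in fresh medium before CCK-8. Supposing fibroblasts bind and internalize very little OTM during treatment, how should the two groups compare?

Because the wash follows illumination, unbound OTM will still surround the cells while the light is on. However, singlet oxygen lasts only a few microseconds in water and travels roughly 0.1–0.2 μm, and serum proteins scavenge some of it. With little OTM on or inside the fibroblasts, nearly all of it will form too far away to harm them.

Could washing after 40 minutes hide toxicity? Both groups have the same contact time, the light dose is complete before the wash, and the following 24 h allows damage already done to register in CCK-8. Leaving OTM on longer would test a different exposure, so the wash does not distort this comparison.

We therefore expect illuminated and dark viability to be similar, and close to untreated levels, across 0–20 μM in both cell types. We will normalize to the dark 0 μM wells and use the illuminated 0 μM wells to gauge the effect of light alone. Overlapping curves near 100% will mean that OTM spares fibroblasts under this treatment regimen.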